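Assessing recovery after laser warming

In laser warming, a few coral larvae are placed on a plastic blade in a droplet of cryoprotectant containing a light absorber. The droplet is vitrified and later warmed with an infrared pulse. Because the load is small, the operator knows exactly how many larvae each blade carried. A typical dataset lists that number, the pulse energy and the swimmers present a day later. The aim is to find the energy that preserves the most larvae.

An exact load does not guarantee an exact survival figure. A vitrified larva can apparently break into several normally shaped swimmers, so a damaging pulse could earn the best score. Deaths elsewhere in the droplet can keep the total believable. The evidence is narrow, and each warming system needs its own size check.

At 24 hours, count only bodies of normal shape that travel forward. Pool blades within each energy and photograph an unbiased sample of swimmers, ideally about 100, with a stage micrometer. Do likewise for untreated and cryoprotectant-only larvae of the same batch and age. Fit ellipses and calculate V = (4/3)πb²c, with b the semi-major and c the semi-minor axis. Then compare histograms and medians. Judging by eye is inadequate, since losing two thirds of the volume shortens a body by only about 30%.

For each energy, report 100 × swimmers/loaded together with the treated-to-control median volume ratio. A large drop that cryoprotectant alone does not explain suggests fragments, and the percentage is then only a ceiling on whole-larva survival.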